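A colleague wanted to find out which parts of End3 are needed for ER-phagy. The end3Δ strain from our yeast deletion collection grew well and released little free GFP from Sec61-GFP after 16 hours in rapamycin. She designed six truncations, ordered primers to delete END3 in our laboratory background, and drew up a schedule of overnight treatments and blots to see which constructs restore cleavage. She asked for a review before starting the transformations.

The collection strain is surprisingly healthy. Losing End3 severely disrupts actin patches and normally makes cells temperature sensitive. Repeated passage favors suppressors, which can restore growth while leaving the ER-phagy defect. She should expect a fresh knockout, and any inactive truncation, to die extensively overnight. Her domain map would then confuse survival with ER-phagy, however much culture she grew.

I recommend rebuilding the project around acute depletion and an early readout.

1. Spot the collection strain, its parent and fresh knockouts at 25 °C and 37 °C. If only the fresh knockouts fail when warm, plan from their behavior. This pattern suggests suppression without identifying a mutation.
2. Stain for dead cells early and late in rapamycin before fixing the schedule. The evidence for death is qualitative, so she needs her own counts. She can keep 16 hours if survival is good.
3. Otherwise, put auxin-inducible degrons on End3 and its partner Pan1 in a TIR1 strain. Give 250 µM auxin for 90 minutes, confirm depletion by blot, and add 200 ng/mL rapamycin.
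4. At zero and three hours, score the percentage of Atg11 puncta that overlap Atg40. Expect about a threefold rise in controls and a smaller rise with a defect. Include vehicle and auxin-treated cells without degrons. Depleted cells may still die overnight, so keep the treatment short.
5. Before testing truncations, establish whether depleting End3 alone blunts the rise and whether full-length End3 restores it. An End3 fragment cannot be expected to replace Pan1.
6. Because overlap reports only an early step, measure degradation in the milder myo5Δ mutant at 16 hours. Calculate free GFP/(free GFP + fused GFP), normalized to wild type.
7. Check GFP-Atg8 cleavage to confirm that bulk autophagy still works.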